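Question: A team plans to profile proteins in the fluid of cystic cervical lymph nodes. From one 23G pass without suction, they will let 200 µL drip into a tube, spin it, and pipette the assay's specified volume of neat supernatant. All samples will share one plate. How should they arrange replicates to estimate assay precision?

Model answer: Plate effects would ordinarily be a concern, but there is only one plate. Reliance on a single needle collection raises the question of recovery, because an unknown trace washed into buffer gives a concentration that depends on how much was caught. In solid nodes, where microliters are diluted about a hundredfold, first passes can give weak, variable profiles, and the second pass's first flush is provisionally preferred.

Here, however, free fluid is assayed undiluted in a measured volume. There is no rinse to turn a small yield into a low concentration, so the first pass serves. Divide each supernatant among three randomly positioned wells, and calculate each protein's within-sample coefficient of variation on a linear scale.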